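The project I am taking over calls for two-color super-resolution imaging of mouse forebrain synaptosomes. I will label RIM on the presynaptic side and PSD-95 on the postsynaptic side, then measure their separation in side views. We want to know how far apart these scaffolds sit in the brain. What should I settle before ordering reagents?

Above all, I need a way to tell sealed postsynaptic compartments from open patches before I measure. My distance includes the cleft. Under certain isolation conditions, rat hippocampal terminals with open patches show clefts around 30% wider by cryo-electron tomography than intact cultured synapses, and sealed ones do not. That gives me a reason to test my mouse material, though no number to correct it by. If it holds here, a pooled distance would track the mixture on my coverslip.

A tidy PSD-95 cluster will not tell me the class. A membrane stain might, but I would have to validate it by correlated electron microscopy.

I will start with about ten terminals per class in each of three preparations, holding the buffer and cluster-center definition constant, and add more if I cannot resolve a few nanometers. A persistently longer open distance would disqualify that class as my estimate for brain.

I will order the membrane stain and enough antibody for intact tissue sections, which will be my reference for both classes.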